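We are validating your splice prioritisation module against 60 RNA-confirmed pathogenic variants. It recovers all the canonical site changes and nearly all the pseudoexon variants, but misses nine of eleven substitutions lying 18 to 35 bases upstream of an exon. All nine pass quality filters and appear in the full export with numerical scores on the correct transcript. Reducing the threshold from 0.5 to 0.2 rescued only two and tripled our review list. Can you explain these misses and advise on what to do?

These are most likely branchpoint variants. Most human branchpoints lie 18 to 35 bases upstream of the exon, and general splice predictors often underscore them because the motif is degenerate and nearby branchpoints can sometimes compensate. Your export points to a scoring blind spot. Damaging variants here can even score zero, so lowering the threshold cannot recover them all.

Return to 0.5 and add a separate route for rare variants overlapping mapped branchpoints 3 to 100 bases upstream of an acceptor, regardless of their main score or conservation. Annotate these with BPHunter, which combines experimental maps with predictions such as Branchpointer and LaBranchoR, starting at a score of 3 or more. Prioritise motif deletions and changes at the branch adenine or the conserved thymine two bases upstream, especially at an intron's only branchpoint. Rank this list separately, or the main score will bury them again. Restricting this to genes that fit the phenotype should keep the list manageable.

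The quickest check is to map all eleven against predicted and experimentally mapped branchpoints. For any that don't fit, look for a new AG between the branchpoint and acceptor, then for a weakened polypyrimidine tract, and add flags for both. Your RNA data will help, as an exon extension starting just after the variant suggests a new acceptor. Flag weak AGs too, since they can cause skipping without being used.

If these tools still miss several, manually review every rare variant about 15 to 45 bases upstream in strong candidate genes. Test the revised rule on independent positives and benign variants, since these 60 have now shaped it, and report sensitivity for this region separately.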